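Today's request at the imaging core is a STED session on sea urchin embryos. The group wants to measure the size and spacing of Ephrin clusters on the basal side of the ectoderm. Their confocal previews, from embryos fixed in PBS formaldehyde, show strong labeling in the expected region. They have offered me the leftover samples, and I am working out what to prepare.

Extra resolution will not help if the structures are gone. Most Ephrin signal belongs to cytonemes, fine threads projecting from the basal surface, and plain formaldehyde loses them just as methanol does. The previews look reassuring because cell bodies still stain, but I would be measuring a minority of the signal.

I will request live embryos, pipette off the seawater and fix them for 20 minutes using formaldehyde in cytoskeleton-stabilizing PEM (PIPES, EGTA, magnesium). I will book the STED once phalloidin shows intact threads, and cover at least 15 µm below the ectoderm.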